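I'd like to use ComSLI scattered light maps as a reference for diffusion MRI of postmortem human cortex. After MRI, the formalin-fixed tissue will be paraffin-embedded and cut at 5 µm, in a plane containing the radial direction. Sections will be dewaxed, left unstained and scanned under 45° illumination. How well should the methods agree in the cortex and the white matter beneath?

Most people would worry that ComSLI reports in-plane directions, but your cutting plane already contains the direction of interest. My concern is that your reference gets its signal from the specimen's own optics, which you alter just before measuring. Light scatters at boundaries between materials of different refractive index. Take one material away, and a weak scatterer may become undetectable.

For you, that material is the wax, which probably adds contrast around cortical fibers, including unmyelinated ones. Expect a usable comparison in white matter and little agreement in cortex. You could end up blaming the MRI for radial structure that your reference simply cannot see.

Scan while the sections are still in paraffin, when both tissues yield orientations. After xylene, gray matter sinks into noise, and a stain rescues it only in part. Dry the slides without melting the wax, skip all solvents, and image a full rotation in 10–15° steps at one exposure chosen on the waxed section. Because the advantage has been described mostly qualitatively, confirm that cortical directions are locally coherent and recur in an adjacent section. Then stain and rescan for the landmarks you need to register to the MRI.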